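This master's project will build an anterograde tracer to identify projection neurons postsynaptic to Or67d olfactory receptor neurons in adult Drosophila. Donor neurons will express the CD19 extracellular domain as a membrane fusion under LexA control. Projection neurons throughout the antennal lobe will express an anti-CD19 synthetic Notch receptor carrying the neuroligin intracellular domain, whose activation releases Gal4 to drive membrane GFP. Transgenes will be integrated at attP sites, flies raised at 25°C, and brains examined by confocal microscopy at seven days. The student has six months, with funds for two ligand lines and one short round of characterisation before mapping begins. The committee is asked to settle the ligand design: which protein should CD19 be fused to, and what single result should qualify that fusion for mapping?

We should begin with what the receptor detects. Synthetic Notch responds to a tethered ligand pulling on it across a cell contact, and nothing in that mechanism requires a synapse. A general membrane anchor such as CD4 is fine for reporting contact between cells, but our axons run past other glomeruli on their way to DA1, and projection neurons throughout the lobe carry the receptor. The neuroligin tail should favour postsynaptic sites, but we cannot assume it excludes receptor elsewhere. We therefore want a presynaptic ligand.

Bruchpilot marks active zones precisely, but it is cytoplasmic and cannot display CD19 outside the cell. Neurexin reaches the cleft, but overexpressing it risks altering the connections we want to map. Neuronal synaptobrevin is concentrated at terminals, and its luminal C terminus becomes exposed when vesicles fuse. Could it spend too little time on the surface? Or67d neurons fire spontaneously, we have seven days to accumulate signal, and retrieval by endocytosis may even supply the pull. Syndecan offers a reasonable alternative that does not depend on vesicle release, although its confinement to synapses is less certain.

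What would qualify either fusion? Colocalisation with Bruchpilot is the usual evidence for a synaptic marker, but our ligand drives an amplified, cumulative response. A pool too faint to see might activate the wrong cells, while bright puncta might be entirely inside vesicles. We need to score the recipients, and the known wiring to DA1 lets us do that. Success would support glomerular specificity, without proving that every labelled contact is a synapse.

We should fuse CD19 to the C terminus of neuronal synaptobrevin, using syndecan for the second line. I am moderately confident in that ranking and more confident in the test. The qualifying result is reproducible GFP in DA1 projection neurons, absent in siblings lacking ligand, with uniglomerular neurons of neighbouring glomeruli remaining at background.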